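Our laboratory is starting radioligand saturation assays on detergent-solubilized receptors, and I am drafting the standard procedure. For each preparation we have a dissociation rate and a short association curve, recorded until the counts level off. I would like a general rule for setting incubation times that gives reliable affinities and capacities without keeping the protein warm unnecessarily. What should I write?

Require one long time course per preparation, because the first leveling may be a peak. Some solubilized receptors bind extra ligand early and release it as sites apparently relax to lower affinity. Dissociation may still look single-exponential, so the customary five half-lives can yield inflated results.

1. Measure specific binding below, near, and above Kd, at close intervals for an hour and then at 3, 6, 9, 15, and 21 hours.
2. Judge any decline by its destination. Settling above zero favors redistribution, whereas persistent loss suggests inactivation.
3. For an overshoot, fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), letting the plateau P float. A is the slow amplitude, and (A/P)·exp(−k_slow·t) approximates the fractional excess after the peak.
4. Select a time on the observed plateau at every concentration, and compare those readings with a separate saturation curve.

For example, [³H]N-methylscopolamine with digitonin-solubilized M2 receptor from Sf9 cells peaks around 20 minutes at 30 °C but needs about 15 hours. Other preparations may differ or never overshoot.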